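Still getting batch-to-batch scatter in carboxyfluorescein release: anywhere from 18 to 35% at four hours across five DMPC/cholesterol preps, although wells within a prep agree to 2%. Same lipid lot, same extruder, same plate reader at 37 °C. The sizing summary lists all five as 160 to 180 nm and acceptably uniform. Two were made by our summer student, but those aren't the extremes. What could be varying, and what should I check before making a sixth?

My best bet is that the cholesterol fraction varies between preps, since it strongly affects DMPC permeability. Chloroform stocks concentrate with use, and cholesterol can separate as the film dries. Make one master mix using glass syringes, dry it quickly while warm, and hydrate and extrude at 45 to 50 °C.

Next is osmotic mismatch. Concentrated carboxyfluorescein varies in osmolality with the NaOH used to dissolve it, and a hypertonic interior promotes leakage. Use one dye stock at pH 7.4, with column and assay buffers matched to within about 10 mOsm/kg.

Residual solvent and storage history also matter. Dry films under vacuum overnight and assay at a fixed age, straight after removing free dye. If cholesterol is low, avoid cooling through DMPC's transition near 24 °C, where leakage peaks.

Before making a sixth, compare the raw time-zero and Triton readings. High starting fluorescence suggests free dye or earlier leakage, while differing totals suggest unequal lipid or loading. Then check leftover solutions on an osmometer and rank release against prep date, drying time and age. Look at the actual size distributions too, since a summary can hide a second population.

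If nothing stands out, make three preps side by side from the master mix. If those agree, keep that protocol. If they scatter, measure their final cholesterol and phospholipid content.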